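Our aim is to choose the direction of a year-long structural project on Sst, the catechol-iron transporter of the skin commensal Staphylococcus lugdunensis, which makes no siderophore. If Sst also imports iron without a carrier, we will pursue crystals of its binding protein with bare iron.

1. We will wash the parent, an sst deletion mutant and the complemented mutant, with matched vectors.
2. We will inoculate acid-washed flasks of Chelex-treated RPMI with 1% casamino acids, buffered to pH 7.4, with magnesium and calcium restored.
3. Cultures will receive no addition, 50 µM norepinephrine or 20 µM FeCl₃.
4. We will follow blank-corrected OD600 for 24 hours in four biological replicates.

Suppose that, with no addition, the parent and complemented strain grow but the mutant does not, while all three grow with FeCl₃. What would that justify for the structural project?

The inference depends on whether a flask with no added carrier really contains no carrier. At pH 7.4 in air, free ferric iron is extremely scarce, so whatever trace iron stays dissolved is likely to be bound to something. Chelex removes metals and acid washing cleans the glass, but neither clears the medium of organic ligands. This medium contains 1% casamino acids, a chemically undefined digest that could supply small peptides, oxidised aromatic compounds or traces of catechols. With so little iron present, very little ligand would be needed.

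I can set several other explanations aside. Complementation with matched vectors argues against a secondary mutation or a vector burden. Growth of the mutant with FeCl₃ suggests that it is short of iron and otherwise healthy, and washing makes carryover from the starter medium less likely. I would therefore be fairly confident that Sst is needed to obtain scarce iron in this medium.

None of those controls identifies what Sst binds, however. The absence of a siderophore removes one source of carrier, but leaves the medium and ordinary secreted metabolites. The FeCl₃ rescue occurs in a strain lacking Sst, so it shows that another route suffices when iron is plentiful. The norepinephrine arm can support the known activity, but cannot reveal what carries iron in the other flasks. I would expect exactly the proposed pattern if Sst were simply doing its usual job with an unnoticed ligand. That also seems the likelier reading, since binding proteins for iron chelates generally recognise much of the surrounding ligand, and gripping a bare ion requires a different arrangement of contacts.

The result would thus not justify a year of crystallising the protein with bare iron. I would keep the project directed at the catechol-iron complex, and change course only if the purified binding protein shows specific, saturable iron binding in a defined buffer free of chelators, with iron-norepinephrine as the positive control. That test needs protein verified to be free of copurified ligand, and conditions that distinguish binding from iron precipitation, or it could reproduce the same ambiguity.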